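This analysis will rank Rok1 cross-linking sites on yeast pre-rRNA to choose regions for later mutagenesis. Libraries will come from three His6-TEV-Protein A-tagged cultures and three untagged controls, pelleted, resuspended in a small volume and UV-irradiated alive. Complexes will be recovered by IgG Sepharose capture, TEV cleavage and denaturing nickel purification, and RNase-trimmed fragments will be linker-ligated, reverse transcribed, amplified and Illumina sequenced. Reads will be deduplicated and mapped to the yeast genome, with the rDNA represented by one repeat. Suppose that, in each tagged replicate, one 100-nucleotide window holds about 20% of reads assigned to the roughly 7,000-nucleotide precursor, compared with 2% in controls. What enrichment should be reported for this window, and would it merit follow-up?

I first need the right denominator. A 100-nucleotide window covers about 1.4% of the precursor, so 20% is 14 times the uniform expectation. But background recovery is never uniform, and the untagged cultures measure it for this very window. Their 2% is the better comparator, and it also shows that the region is not a major background hotspot.

I do wonder what happens while the cells are pelleted and concentrated. Yeast reduce ribosome production within minutes when nutrients run short, and pre-rRNA turns over quickly, so the mixture of intermediates could shift before cross-linking. That might lower yield or change the relative heights of peaks. To overturn this choice, though, handling would have to send a fifth of Rok1's precursor reads to an otherwise irrelevant site in all three cultures. Its contacts are constrained by RNA structure and partner proteins within the particles, so a prompt harvest is much more likely to alter the occupancy of real sites than to create a dominant new one. I would be cautious about the order of closely matched peaks, but I would not discount this one.

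I also consider whether sparse control libraries make the 2% unreliable. With few deduplicated reads it could be imprecise, but even a true value of 4% would leave fivefold enrichment. The denaturing nickel step further favours RNA covalently attached to Rok1 over RNA that merely shares its particle.

I would report about tenfold enrichment over untagged controls in the window's share of precursor-mapped reads, giving the 20% and 2% alongside it. The window merits follow-up as a strong, reproducible candidate contact site. Recurrent deletions or substitutions in its reads can help pinpoint the cross-linked nucleotides, and mutagenesis can then test whether the contact matters for function.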